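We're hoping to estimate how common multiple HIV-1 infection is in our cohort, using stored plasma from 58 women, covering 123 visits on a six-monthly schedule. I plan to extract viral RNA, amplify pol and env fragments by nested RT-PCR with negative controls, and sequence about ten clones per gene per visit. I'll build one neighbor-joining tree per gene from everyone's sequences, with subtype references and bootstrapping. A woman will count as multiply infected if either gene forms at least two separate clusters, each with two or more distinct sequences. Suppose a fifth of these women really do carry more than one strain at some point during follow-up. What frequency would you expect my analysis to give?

Cloning and tree building work best on mixtures of clearly different strains that are both abundant when sampled. Plasma often lacks that second property. It reflects recently replicating virus, so a second strain can stay rare, appear briefly, replace the first or survive only as part of a recombinant.

Your 123 visits average just 2.1 per woman, spanning about six months if consecutive. A transient strain can fall between samples, and a replacement is visible only if you sample on both sides of it. Using pol and env helps considerably with recombination, but cannot recover a strain absent on the day.

Depth adds to the loss. With ten independent clones, the chance of drawing a minor strain at least twice is about 62% when it makes up 20% of the virus, 26% at 10%, and 9% at 5%. The second gene and further visits improve those odds for persistent strains. At low viral loads, however, nested PCR may copy only a few templates, making the odds worse. To recover the full fifth, you would need nearly every second strain to be abundant at a sampled visit, which is unlikely.

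Errors could also run upwards, since one strain can diversify into separate clusters within a woman. Your shared tree largely handles this, provided you require her clusters to be separated by other women's sequences or references with good support, and check that neither is a near-identical match to another specimen. I wouldn't expect false positives then to offset the misses.

I would expect an underestimate, very roughly 10 to 15%, or six to nine women against the true twelve or so, and fewer if second strains are mostly rare or brief. Report it as a minimum detected frequency. More visits per woman, a third region such as gag, and deeper sequencing with template tags would narrow the gap.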